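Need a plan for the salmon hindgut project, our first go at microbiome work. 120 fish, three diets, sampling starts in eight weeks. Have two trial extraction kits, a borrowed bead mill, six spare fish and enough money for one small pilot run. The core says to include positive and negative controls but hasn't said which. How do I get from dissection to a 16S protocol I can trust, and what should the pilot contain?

Use the pilot to choose the kit that best separates salmon bacteria from background, since low biomass and host DNA are the main obstacles.

This week, dissect the six fish aseptically at a fixed interval after feeding. Collect hindgut digesta, homogenise, and freeze 100 mg aliquots at −80°C.

Extract each fish in duplicate with both kits, bead-beating for three one-minute bursts with 0.1 mm beads. Per kit, add two extraction blanks, two suppliers' whole-cell mocks in duplicate, and one mock diluted 1:100. A dissection blank, PCR blank, matching DNA mock and the three feeds (feed DNA persists in digesta) make 44 libraries. Check inhibition by 16S qPCR, neat and at 1:10.

Sequence V4 by week four. Choose on mock accuracy, duplicate agreement and low host and contaminant reads. If both kits severely distort one mock in the same way but recover the other, leave the distorted one out of the ranking, since that product itself may be responsible. Then buy one kit lot and randomise diets and tanks across batches.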